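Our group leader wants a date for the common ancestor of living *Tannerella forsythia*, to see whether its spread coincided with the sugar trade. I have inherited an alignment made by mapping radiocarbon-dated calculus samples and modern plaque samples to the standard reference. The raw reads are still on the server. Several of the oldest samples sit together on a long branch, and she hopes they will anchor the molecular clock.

A clock treats differences as substitutions accumulated through time, so I must know whose differences these are. That long branch could be *Candidatus* Tannerella abscondita, a sister species frequent in ancient calculus whose reads map to *T. forsythia*. Lacking prtH and forsylisin, it makes a persuasive early form that had not yet become virulent, but it is still alive today. Including it would distort both rate and date, and changing clock models would not repair that.

So the alignment waits while I return to the reads.

First, I will assemble each library de novo and bin it. My floor is 50% completeness with less than 10% contamination, and 90% with under 5% is better. I will combine the survivors with cultured and metagenomic genomes of all ages from throughout *Tannerella*.

Second, I will cluster at 95% average nucleotide identity, which determines who enters the dating analysis. The clusters should be clades under both species-derived and universal markers, and should not track completeness or contamination plotted next to the tree. I will discount shaky singletons and consider merging unresolved clusters at 93–95%.

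Third, I will remap competitively to representatives of every cluster and rebuild the alignments by species. Mixed samples stay out of the main clock run because their consensus could blend two organisms. Unassembled samples remain provisional, so I will run the dating with and without them. Any tip still carrying too many SNPs gets its identity reviewed.

Fourth, since the sugar story will invite claims about new genes, I will reannotate uniformly and test pangenome frequencies over time inside each species, consulting relatives from other hosts for evidence of loss. I cannot shortcut the sorting by screening for forsylisin, which assembles unreliably. Absences need confirmation from reads, and even reads can miss AT-rich ancient genes.

Only then will I test for temporal signal. If too few verified ancient genomes remain, I will tell her the data cannot support a date.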